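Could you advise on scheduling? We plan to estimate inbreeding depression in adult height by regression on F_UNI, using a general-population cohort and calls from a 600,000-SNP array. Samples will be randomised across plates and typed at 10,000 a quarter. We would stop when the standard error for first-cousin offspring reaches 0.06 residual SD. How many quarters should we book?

Batch effects are the familiar hazard of staged genotyping, but your randomisation covers them. However, your stopping rule rewards spread in the predictor, whatever its source. Meaningless spread narrows the standard error while shrinking the slope, so a worse measure reaches the target sooner.

F_UNI gains such spread from accidental homozygosity at common SNPs, which probably says little about the rare recessives thought to reduce height. You could stop early, with a tight interval around too small an effect.

Schedule around F_ROH, the genome fraction in homozygous runs longer than 1.5 Mb. On your scale, its standard error is about 0.0625/(√N × SD(F_ROH)). An SD of 0.005 would require roughly 43,000 people, or five quarters. Get the real SD from your first batch, along with var(F_ROH)/var(F_UNI), which predicts how much of the slope F_UNI would retain. Experience elsewhere is mixed, so check that prediction against both slopes once the full sample is in.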